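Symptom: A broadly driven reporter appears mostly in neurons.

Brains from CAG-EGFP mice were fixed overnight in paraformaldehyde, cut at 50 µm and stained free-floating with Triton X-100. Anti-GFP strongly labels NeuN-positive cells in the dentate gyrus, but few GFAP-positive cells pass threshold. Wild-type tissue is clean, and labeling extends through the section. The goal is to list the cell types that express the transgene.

**Possible cause:** Fixation may mask GFP epitopes, dropping thin, dimmer astrocytes below detection while neurons remain conspicuous. Clean controls and good penetration cannot reveal this loss.

**Remedy:** Test heat retrieval before listing astrocytes as negative.

1. Split neighboring sections from each brain, including wild types, into two sets.
2. Wash, then hold one set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine. Do not count on Triton or room-temperature glycine to do the same job.
3. Cool, rinse in 0.1 M phosphate buffer, and block and immunostain both sets together.
4. Image with identical settings that capture faint astrocytes, taking each set's threshold from its own wild-type sections.
5. For each cell type, divide double-positive cells by all marker-positive cells.

**Decision:** Adopt heating if the fraction rises, wild types stay blank, and morphology and markers survive. The evidence is narrow and qualitative, so omit heating if you see no gain. Save unheated sections for native fluorescence, which heat can weaken.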